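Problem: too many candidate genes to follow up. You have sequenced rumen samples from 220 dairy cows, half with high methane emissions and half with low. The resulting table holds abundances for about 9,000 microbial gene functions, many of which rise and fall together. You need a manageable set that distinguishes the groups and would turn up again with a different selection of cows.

Remedy: Create ten train/test splits. In each training set, fit 20 random forests with different seeds and validation holdouts, and average their normalized Gini importances. Sort downward and retain functions above the knee, the point farthest below the line connecting the curve's endpoints. Refit on those for up to five rounds, saving lists and median AUC. Each round's shortlist comprises the functions retained by all ten splits.

If nothing survives: Check the importance metric first. One missed cutoff removes a function, and SHAP can leave an empty intersection where averaged Gini leaves a usable one. Accuracy may look the same. Results vary between labs, so compare both metrics' selection frequencies on your own splits.

If very little survives despite excellent AUC: Look at rounds before the best-scoring one. Easily separated groups need few predictors, so informative functions can vanish unnoticed.

Before accepting the list: Verify that it plateaus as splits accumulate and that test AUC is good and near the unpruned model's. Confirm it in another herd, since repeatable selection does not prove biological relevance.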